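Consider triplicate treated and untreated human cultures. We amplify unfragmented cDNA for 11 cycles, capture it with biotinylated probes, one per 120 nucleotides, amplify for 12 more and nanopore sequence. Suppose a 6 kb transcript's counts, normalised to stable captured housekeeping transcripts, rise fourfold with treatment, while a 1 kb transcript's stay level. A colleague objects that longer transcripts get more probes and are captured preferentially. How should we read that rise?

I can see why my colleague raises this: the 6 kb transcript has about 50 probe sites and the 1 kb transcript about eight. Capture may favour the longer one, while reverse transcription, PCR and sequencing probably favour the shorter. That makes comparing their absolute abundances unsafe.

But I am comparing the 6 kb transcript with itself. It has the same length and probes in both conditions, so its recovery factor cancels in the treated-to-untreated ratio. To manufacture this rise, its recovery relative to the housekeeping transcripts would have to improve fourfold with treatment, which probe number alone cannot cause.

Could recovery of long molecules differ between conditions? Consistently poorer RNA in the untreated cultures could do that, and the level 1 kb transcript would not exclude it. However, it would take substantial degradation confined to one group, readily visible in read lengths, and nothing here suggests it. Probe saturation, if present, would tend to compress a rise.

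I would read this as a real, roughly fourfold increase in the 6 kb transcript relative to the housekeeping transcripts, with the 1 kb transcript unchanged. No correction for probe number is needed.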